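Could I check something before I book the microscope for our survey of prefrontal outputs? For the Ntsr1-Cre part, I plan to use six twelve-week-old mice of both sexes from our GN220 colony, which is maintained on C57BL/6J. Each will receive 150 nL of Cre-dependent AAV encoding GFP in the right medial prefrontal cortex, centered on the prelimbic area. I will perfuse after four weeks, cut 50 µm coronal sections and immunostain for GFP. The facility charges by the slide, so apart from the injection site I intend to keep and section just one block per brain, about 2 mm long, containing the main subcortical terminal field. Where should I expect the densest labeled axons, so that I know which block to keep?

What would I predict from the line's reputation? In visual and somatosensory cortex, GN220 labels layer 6 corticothalamic neurons. Carried over to prelimbic cortex, that would point to the mediodorsal thalamus and a block from about 0.5 to 2.5 mm behind bregma.

Could the procedure change that answer? I see no reason for sex or background to redirect the projection, and four weeks is ample for GFP to fill axons. Modest spread into neighboring prefrontal areas would mostly shift the field within the same targets.

But does Cre mark the same cells here as in sensory cortex? That is the assumption I cannot grant. GN220 is a BAC transgene whose expression varies by region, and its familiar layer 6 band thins markedly toward medial prefrontal cortex. A correctly genotyped mouse could have perfect corticothalamic labeling in sensory areas and a different population at your injection site. My understanding is that prelimbic Cre-positive cells lie largely more superficially, around layer 5a, although I am less sure of this than of the sensory pattern. Results differ between labs, with some finding mainly layer 6 corticothalamic cells here in Ntsr1-Cre mice, possibly from a different founder line.

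Where would those cells project? Layer 5a neurons are predominantly intratelencephalic, sending axons to cortex and striatum with little thalamic input. From prelimbic cortex, that means the nucleus accumbens and adjoining medial caudate-putamen.

Could one block cover both possibilities? With the accumbens centered near 1.3 mm ahead of bregma and the mediodorsal thalamus near 1.4 mm behind, the separation is 1.3 + 1.4 = 2.7 mm, so I have to choose.

I would keep the striatal block, from about 1.7 mm ahead of bregma to 0.3 mm behind, cut in continuity with the injection site. I expect the densest subcortical axons in the right accumbens and medial striatum, with roughly 75% confidence. Since uncut tissue incurs no slide charge, store the remainder in cryoprotectant, and check which layer holds the labeled cell bodies in the first brain before sectioning the other five.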